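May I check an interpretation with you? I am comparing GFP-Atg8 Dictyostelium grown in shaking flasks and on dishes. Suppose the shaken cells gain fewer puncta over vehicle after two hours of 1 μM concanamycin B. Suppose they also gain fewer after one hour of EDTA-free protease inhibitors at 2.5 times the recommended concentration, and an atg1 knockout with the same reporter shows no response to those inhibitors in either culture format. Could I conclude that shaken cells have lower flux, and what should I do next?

Go ahead and conclude that flux is lower in the shaken cells. Two hours of 1 μM concanamycin B deserves a second look when it is the only evidence, because in Dictyostelium it mildly changes puncta even in atg1 knockouts, which form no autophagosomes. In your scenario, however, protease inhibitors give the same answer while leaving that null unresponsive under matching conditions. The qualitative conclusion therefore does not depend on the concanamycin exposure, and you need no shorter rerun. Plot inhibitor-minus-vehicle differences for both treatments, show the null alongside, and write it up.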